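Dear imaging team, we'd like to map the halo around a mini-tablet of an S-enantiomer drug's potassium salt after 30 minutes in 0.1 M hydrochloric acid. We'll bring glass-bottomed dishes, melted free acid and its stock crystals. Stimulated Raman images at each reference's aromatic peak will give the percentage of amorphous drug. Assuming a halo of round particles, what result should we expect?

Your percentage depends on where a single peak falls, and anything else falling there will be added to the total. Biochemists meet this with the protein LC3B, whose lipid-linked form can share a gel band with a soluble intermediate, exaggerating the yield.

In your images, the extra contributor would be a polymorph other than your stock. The map could read almost wholly amorphous even if the halo had crystallized, though we can't predict whether your drug does this.

The melt's peak position speaks only against crystals you have referenced. Nor does shape help, as droplets can crystallize within about 20 minutes and remain spherical. Please book a wet time course from first contact, covering tablet edge, halo and surrounding liquid. We'll add second harmonic imaging to detect crystalline order, rotate the polarization, and verify a narrow signal at half the excitation wavelength. Bring the salt too, since it may also light up. We'll count a region as amorphous only if it stays dark and its complete Raman spectrum matches the melt.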